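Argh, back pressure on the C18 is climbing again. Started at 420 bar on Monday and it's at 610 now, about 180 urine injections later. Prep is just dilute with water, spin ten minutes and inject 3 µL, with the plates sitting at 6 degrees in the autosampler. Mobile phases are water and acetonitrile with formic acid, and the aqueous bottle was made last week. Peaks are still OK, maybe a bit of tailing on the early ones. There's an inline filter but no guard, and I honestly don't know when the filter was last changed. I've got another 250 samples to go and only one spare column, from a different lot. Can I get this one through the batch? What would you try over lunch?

Probably, yes. With decent peaks, my bet is a clogged inline filter, followed by the column inlet frit. Urine can precipitate at 6 degrees after spinning, and old aqueous phase can grow microbes.

1. Note the pressure at fixed flow and composition, then remove the column and filter in turn. The filter should contribute only a few bar. Replace it regardless. If pressure stays high without either, check the needle seat and tubing.
2. Make fresh aqueous phase in a clean bottle.
3. If the column is responsible, flush to waste at half flow with about 20 column volumes each of 95% water and acetonitrile, then re-equilibrate. Starting aqueous dissolves the salts.
4. If that fails, backflush to waste, provided the manufacturer allows it.
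5. Chill the diluted samples before spinning, then transfer the supernatant to fresh plates, or use a 0.2 µm filter plate. Compare a QC prepared both ways.

Restart with five to ten pooled QC injections, and carry on if pressure is stable and retention and tailing match Monday's. Add a guard if you have one, rechecking retention.

Unfixed, you're heading for at least 870 bar, so check your column and pump limits. If pressure keeps climbing or peaks split, switch to the spare between plates and rerun QCs and about ten samples to bridge the lots.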